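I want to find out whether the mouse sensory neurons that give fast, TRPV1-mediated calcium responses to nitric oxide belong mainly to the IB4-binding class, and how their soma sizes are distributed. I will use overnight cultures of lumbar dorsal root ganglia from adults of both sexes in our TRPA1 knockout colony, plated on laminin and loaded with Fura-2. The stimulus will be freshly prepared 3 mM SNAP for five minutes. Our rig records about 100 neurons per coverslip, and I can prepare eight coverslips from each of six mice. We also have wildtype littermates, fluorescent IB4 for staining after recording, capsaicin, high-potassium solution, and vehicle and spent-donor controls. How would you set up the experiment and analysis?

Your knockout removes the main competing NO-sensitive channel, but a remaining response is not automatically mediated by TRPV1. Over five minutes, NO from 3 mM SNAP and its oxidation products can reach other protein thiols, mitochondria and calcium stores. The resulting calcium rises may be slower, but could overlap with the ones you want, especially in small cells. Spent donor covers stable breakdown products and misses these short-lived species, while capsaicin shows only that TRPV1 is present. I think misclassified responders are the main risk to your IB4 proportions.

SNAP can also break down in the light path, because it absorbs near the 340 nm used for Fura-2. Your imaging may therefore help set the NO dose and response latency, although I cannot say by how much on your rig. IB4 cannot disturb responses when applied afterward, and capsaicin desensitization is irrelevant if SNAP comes first. Numbers should suffice, since even 5% of roughly 4,800 neurons gives 40 responders per mouse. Dissociation tends to lose large cells, so the sizes will describe cultured neurons.

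I would record one field per coverslip through baseline, vehicle or spent donor, SNAP, washout, capsaicin and high potassium, then stain with IB4 in place. Keep UV exposure, frame rate and donor age identical throughout. Give two of each mouse's eight coverslips a selective TRPV1 antagonist, confirming block with capsaicin, and run wildtype littermates as a reference. Define fast responses by amplitude and latency before viewing IB4, and attribute them to TRPV1 only if the antagonist largely removes them. For each mouse, compare the IB4-positive fraction of fast responders with that of all viable neurons and of capsaicin responders, and plot baseline soma areas for the same groups. With mice as replicates, “mainly IB4-binding” is justified if the confidence interval for the responder fraction lies above one half.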